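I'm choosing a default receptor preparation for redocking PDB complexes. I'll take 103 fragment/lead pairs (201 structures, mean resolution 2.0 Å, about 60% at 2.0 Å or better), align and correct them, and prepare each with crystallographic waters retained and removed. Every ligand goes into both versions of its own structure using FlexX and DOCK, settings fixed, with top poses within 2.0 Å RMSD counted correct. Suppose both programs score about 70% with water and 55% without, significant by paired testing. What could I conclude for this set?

The gain is 15 percentage points, or about 30 net additional successes among 201 structures for each program. I first wonder whether resolution could produce it, since poorer maps yield fewer and less certain waters. But each structure is compared with itself, so resolution is identical in both conditions. Missing waters would make the two preparations more alike, and misplaced ones would often hinder docking. With a mean resolution of 2.0 Å and about 60% at least that good, many binding-site waters should be reasonably placed. For the poorer 40% to account for the whole effect, they would need a gain of nearly 40 points while the better structures gained nothing. That seems implausible. Resolution may affect the size of the benefit, but is unlikely to explain it away.

I also consider that these waters were located around the very ligand being docked. They supply real hydrogen bonds, but also outline its shape and block alternative poses. That could account for a good share of the gain and would matter when predicting new ligands. Here, though, the task is redocking complexes into their own structures, so that information is legitimately available.

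I would conclude that retaining crystallographic waters improves top-pose redocking success on this set from about 55% to 70% in both FlexX and DOCK at these settings, and I would make it the default for that purpose. Agreement between two different programs strengthens the choice. The result does not establish the same benefit for docking a different ligand into those hydrated sites.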